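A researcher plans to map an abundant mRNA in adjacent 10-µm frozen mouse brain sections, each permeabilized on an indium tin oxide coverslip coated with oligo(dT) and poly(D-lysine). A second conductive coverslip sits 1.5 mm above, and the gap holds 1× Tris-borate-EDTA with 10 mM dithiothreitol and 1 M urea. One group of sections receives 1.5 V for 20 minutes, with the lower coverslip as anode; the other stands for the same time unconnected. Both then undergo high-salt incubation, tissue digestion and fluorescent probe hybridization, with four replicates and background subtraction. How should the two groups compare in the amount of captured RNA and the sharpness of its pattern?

Once released from the permeabilized tissue, an mRNA can reach the coated surface, wander sideways or escape into the buffer. Without voltage, diffusion allows all three. With the lower coverslip positive, the RNA also drifts towards the capture layer, at most 10 µm away.

Acid generated at the anode could interfere, but neutralizing RNA would require a pH of roughly 2 to 3, and disrupting base pairing roughly 4 or below. At 1.5 V you are barely above the thermodynamic threshold for splitting water, and indium tin oxide is a poor catalyst for it. Even a rough current of 0.1 mA/cm² for 20 minutes, including dithiothreitol oxidation, gives only about 1 µmol of protons per cm², against about 13 µmol of Tris above it. Severe acidification is unlikely.

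Much of the voltage will drop at the electrodes, leaving less than the nominal 10 V/cm. However, with dithiothreitol helping to sustain a current, even a rough 0.1 to 1 V/cm would move free RNA through the section within about a minute. That limits the benefit without removing it. On arrival, poly(D-lysine) holds the RNA despite the mild urea, and high salt then stabilizes pairing with oligo(dT) before the tissue is digested.

Expect the powered sections to show more captured RNA and a sharper pattern that follows the anatomy more faithfully. The unconnected sections should still give signal, but it will be weaker and more diffuse. The size of the gain will have to come from your measurement.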